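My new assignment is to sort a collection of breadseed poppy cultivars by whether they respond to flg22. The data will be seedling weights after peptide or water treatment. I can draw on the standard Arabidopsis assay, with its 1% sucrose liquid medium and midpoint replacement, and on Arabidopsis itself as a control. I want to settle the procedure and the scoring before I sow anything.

Poppy seedling weights reveal or hide a flg22 response depending on how the seedlings are cultured. With sucrose and a medium replacement, most responsive cultivars look untouched. With neither, the same cultivars reliably finish about a quarter below their controls. Arabidopsis responds under the standard conditions, so it can tell me that my peptide is good, but nothing about whether those conditions suit poppy.

Could I get away with changing one thing? Perhaps sugar masks the effect, or perhaps replacement weakens it or adds scatter. That has not been worked out, and my job does not require working it out. I will change both.

First I will give the seedlings 2–5 days on solid Murashige and Skoog medium with vitamins and 1% sucrose, in 16-hour days at 23–25 °C. The sugar comes out only at transfer.

Next I will put them in 24-well plates, using 500 µL per well of the liquid medium with vitamins and no sucrose. Half get 5 µM flg22 and half get water, with no fewer than eight seedlings in each group for each cultivar. They stay there for 5–7 days without replacement. The Arabidopsis control can keep its usual protocol.

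Then I will weigh them and express each treated mean as a percentage of that cultivar's water mean. About 75% is what I expect from a responder, even though it will look modest beside Arabidopsis. I will repeat the whole experiment independently.

Anything still negative needs a reactive oxygen test, either Amplex Red on seedling roots or luminol on adult leaf discs. Luminol on spare whole seedlings from the sucrose plates would be convenient, but it misses the response. Callose is no help either, since it does not separate flg22 from water in responsive poppy.

I will list a cultivar as insensitive only when active peptide fails in both the sucrose-free, unrefreshed assay and the reactive oxygen test.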